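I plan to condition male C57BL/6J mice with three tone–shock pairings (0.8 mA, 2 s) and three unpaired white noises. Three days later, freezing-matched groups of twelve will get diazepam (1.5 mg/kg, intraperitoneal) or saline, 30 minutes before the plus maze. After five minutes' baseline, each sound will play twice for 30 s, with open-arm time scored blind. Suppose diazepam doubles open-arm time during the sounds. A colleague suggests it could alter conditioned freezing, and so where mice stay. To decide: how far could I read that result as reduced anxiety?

Let's start with what open-arm time normally tells us: a moving mouse keeps choosing between shelter and exposure. Now we play a tone that predicted three 0.8 mA shocks. That training should produce substantial freezing, and the white noise may evoke some through generalisation. While a mouse is frozen, our measure simply records where it stopped. Matching groups beforehand doesn't match their freezing under the drug.

How big could that be? We have only 60 s per sound. As a rough illustration, suppose saline mice retreat and freeze in a closed arm for 40 s, while diazepam mice do so for 20 s. If both spend a quarter of their remaining time in the open, we get 5 s against 10 s. We have doubled open-arm time with no change in arm preference while moving. Less freezing could itself reflect less fear, but it could also reflect impaired retrieval or expression of the memory. And at 1.5 mg/kg some motor slowing is possible, so a mouse that stalls on an open arm could contribute 30 s in one go. These effects are as large as the one we want to explain.

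We also need to know where the mice were when the sound began. Diazepam may well increase open-arm time during the five-minute baseline. If freezing then holds everyone in place, a twofold baseline difference carries straight into the sound periods. That would fit a general anxiolytic effect while telling us nothing about the response to the cues.

So we could call the doubling consistent with anxiolysis, but by itself it wouldn't establish reduced anxiety during the sounds, and your colleague's concern stands. From the same videos, we should score freezing by arm, position at sound onset, distance travelled, and open-arm entries and time while moving, treating tone and noise separately and comparing each with baseline. If treated mice actively choose the open arms more, with similar overall movement, reduced anxiety is a fair reading. If the difference lies in how long or where they are immobile, we should report altered freezing or mobility.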